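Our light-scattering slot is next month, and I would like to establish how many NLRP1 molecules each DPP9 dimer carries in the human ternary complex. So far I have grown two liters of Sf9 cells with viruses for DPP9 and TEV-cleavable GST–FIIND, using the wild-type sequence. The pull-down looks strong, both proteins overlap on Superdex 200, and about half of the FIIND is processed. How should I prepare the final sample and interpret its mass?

Use the month to make a SUMO–UPA virus, with no linker before residue 1213. Host proteases will remove SUMO, providing the free UPA that inserts into DPP9's active site. Even fully processed FIIND would provide too little, because its two subdomains remain tightly paired.

Your encouraging purification can be explained by FIIND binding DPP9 on its own. That contact has a Kd of a few micromolar and will largely be lost on the analytical column.

Infect one culture with all three viruses and another with your original two. Results from other laboratories are mixed, so this control tests the advice in your hands. Switch both to M1184V FIIND if possible, since wild type forms largely uncleaved oligomers that carry some DPP9 along.

After glutathione capture and TEV digestion, keep the Superdex complex fractions, avoiding the void and oligomers. Reinject at 0.5–1 mg/ml, and fit the two parts of the expected double peak independently.

The control should give 190–200 kDa, meaning unloaded dimer. A UPA-dependent front peak at 250–265 kDa indicates one FIIND plus one UPA per dimer, whereas two of each would give about 306 kDa. Report that stoichiometry as an inference from partly resolved peaks at this concentration.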